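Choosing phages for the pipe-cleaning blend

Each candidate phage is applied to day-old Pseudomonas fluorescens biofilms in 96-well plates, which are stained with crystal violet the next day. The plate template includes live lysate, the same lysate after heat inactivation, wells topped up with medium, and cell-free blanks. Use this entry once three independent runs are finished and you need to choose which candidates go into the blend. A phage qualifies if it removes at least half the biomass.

Most people first divide each live reading by its matching heated lysate. However, heated stock can itself increase biofilm, so a weak phage may qualify just because its baseline rose.

1. Confirm that the medium wells received the same added volume as the others. They are your baseline, so rerun any plate where they did not.
2. Subtract blanks and average the live (P), heated (H), and medium (U) wells within each run, because staining varies between days.
3. Calculate removal as 100 × (U − P) / U, and apply the cutoff to this figure. Negative removal means added biofilm, which a heated baseline could conceal.
4. Record 100 × (H − U) / U separately, since heated lysate is a treatment too.
5. Inspect H/U for every candidate. If it were 1.5, removing a quarter of the biofilm would look like removing half. Ratios that differ between lysates can also reorder your shortlist.

Evidence for this effect is limited and varies between labs, so let step 5 tell you whether it affects our stocks.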